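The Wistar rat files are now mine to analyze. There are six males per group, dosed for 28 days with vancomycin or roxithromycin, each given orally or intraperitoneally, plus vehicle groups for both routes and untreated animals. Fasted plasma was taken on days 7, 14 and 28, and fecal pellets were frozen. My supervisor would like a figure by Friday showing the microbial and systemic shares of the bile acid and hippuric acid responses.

A quick oral-minus-injected figure could make the microbial share look too small and mislabel the remainder as systemic. Injected roxithromycin is known to enter the gut. Vancomycin looks safer because the kidneys clear it, yet repeated injections can also pull secondary bile acids down.

I'll write out my expectations first. Secondary bile acids and hippuric acid should drop in all four arms, generally more with oral dosing. Taurine-conjugated primary bile acids should climb in both oral arms and with injected roxithromycin. They may stay level with injected vancomycin, which wouldn't show that its bacteria were spared.

I'll model log10(value / concurrent untreated median) with treatment and day fixed and rat random, then apply Ward clustering to the drug-versus-vehicle t-values of responsive metabolites. Wherever an injected arm joins the oral ones and several secondary bile acids keep falling, I won't subtract it. Friday's figure will show the four contrasts separately.

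Biliary delivery of vancomycin is only a hypothesis, so I'll request drug assays and sequencing on the pellets. I also need kidney injury markers before crediting bacteria with any change in hippuric acid, which requires host conjugation too.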